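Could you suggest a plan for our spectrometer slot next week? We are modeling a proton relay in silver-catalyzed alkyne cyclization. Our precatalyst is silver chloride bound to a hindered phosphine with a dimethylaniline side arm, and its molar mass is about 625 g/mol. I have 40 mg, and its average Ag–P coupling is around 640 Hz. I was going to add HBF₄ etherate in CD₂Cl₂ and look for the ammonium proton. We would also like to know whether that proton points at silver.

Use HCl as your acid. With a weakly coordinating anion, AgCl can precipitate and leave the proton on phosphorus. Triflic acid can do this even near −70 °C, and HBF₄ probably shares the risk, although that is untested. Chloride appears to bind the silver, giving a soluble zwitterion with an ammonium group and a phosphine-bound silver dichloride. Acetic acid is unlikely to protonate your amine.

1. Dissolve 10 mg, or 16 µmol, in CD₂Cl₂ and collect baseline spectra at −70 °C.
2. Chill the tube in dry ice and add 4 µL of 4 M HCl in dioxane. A little concentrated aqueous HCl also serves, so rigorous drying is unnecessary.
3. Move it quickly into the precooled probe and acquire. Some starting complex may remain.
4. Do not discard a sample whose new ³¹P signal is shapeless. Raise the temperature to −60 °C and then −50 °C to bring out a broad doublet. Go no higher, because decomposition can begin just above this range.
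5. Look for N–H near 10 ppm and an N-methyl shift roughly 1 ppm downfield. Verify the N–H by ¹H–¹⁵N HSQC.
6. Compare ³¹P spectra with and without proton decoupling. Expect bound phosphorus to move upfield by roughly 10 ppm and lose about a quarter of its silver coupling. That splitting nearly matches a phosphonium P–H coupling, but only the phosphonium collapses to a singlet on decoupling.
7. If your probe permits, step the ¹⁰⁹Ag decoupling frequency while watching phosphorus. A silver shift a few hundred ppm downfield would support the dichloride.

This approach rests on a single ligand and a computed assignment, so establish your own temperature window by repeating spectra. It will not give you the simple AgCl cation. A downfield N–H also cannot show that the proton points at silver, since contact with chloride could look the same.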